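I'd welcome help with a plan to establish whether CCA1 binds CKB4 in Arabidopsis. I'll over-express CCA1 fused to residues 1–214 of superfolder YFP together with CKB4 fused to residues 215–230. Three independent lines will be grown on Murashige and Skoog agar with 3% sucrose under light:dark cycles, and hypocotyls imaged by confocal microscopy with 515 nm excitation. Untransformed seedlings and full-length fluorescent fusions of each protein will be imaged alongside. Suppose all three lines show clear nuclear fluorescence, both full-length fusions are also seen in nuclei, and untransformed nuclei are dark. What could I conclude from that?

I'll start with what each component does besides its intended job. Sucrose and the light cycle can affect clock protein behaviour, but neither should make nuclei fluoresce, and dark untransformed nuclei dispose of autofluorescence at 515 nm.

The tags need more thought. Cutting superfolder YFP after residue 214 separates the first ten strands of the barrel from the eleventh. That is the split used for self-assembling fluorescent tags: the short strand slots into the large fragment without needing interacting partners to bring them together. So I would expect these tags to report that two proteins share a compartment.

Could that background be too faint to matter? I doubt it. Both fusions are over-expressed, the full-length controls place both proteins in the nucleus, and assembly is essentially irreversible, so signal accumulates. Spontaneous assembly could easily supply all the fluorescence, and would do so in all three lines. None of the controls contains both fragments on proteins that don't bind.

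I would conclude only that both fusions are expressed and can meet in the nucleus. CCA1 may well bind CKB4, but I would expect these images either way. To confirm the problem, I'd pair the CCA1 fusion with an unrelated nuclear protein carrying residues 215–230, which should also glow. To test binding, I'd use co-immunoprecipitation or FRET by lifetime imaging with tags that don't self-assemble, plus a purified-protein pull-down for direct contact. If you prefer complementation, I'd switch to ordinary YFP split near residue 155, with a non-binding nuclear partner expressed at a comparable level.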